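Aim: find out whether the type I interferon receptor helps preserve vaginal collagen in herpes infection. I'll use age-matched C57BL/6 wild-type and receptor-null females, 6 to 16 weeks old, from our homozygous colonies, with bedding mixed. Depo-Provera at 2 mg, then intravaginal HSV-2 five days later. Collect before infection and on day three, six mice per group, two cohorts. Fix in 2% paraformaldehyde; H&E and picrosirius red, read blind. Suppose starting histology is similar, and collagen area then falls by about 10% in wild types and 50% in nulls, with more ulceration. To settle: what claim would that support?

My first thought is that lifelong receptor loss could leave the tissue unusually fragile. To explain a 50% fall against 10%, though, that defect would have to be substantial yet invisible in the starting histology. These mice develop largely normally, and failed interferon signalling during the first days of herpes infection is a much likelier cause. Altered immune priming may contribute, but that is still a consequence of lacking the receptor.

Next I think about the stain. Picrosirius area measurements were established largely for fibrosis, and assume a comparable amount of reference tissue. Infected vagina swells and sheds epithelium, which could change the percentage without changing collagen mass. Swelling alone would require the null stroma to roughly double while the wild type barely expanded. Some dilution is likely, but that much should be obvious on H&E, and I can check total stained area per cross-section on the same slides. The extra ulceration independently indicates real damage.

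I also expect the nulls to carry more virus. That could explain much of the difference, but controlling virus is one way a receptor can preserve tissue, so it limits only the mechanistic claim.

I would conclude that the type I interferon receptor helps preserve the vaginal collagen matrix, as measured histologically, and limits tissue damage during the first three days of HSV-2 infection in progestin-treated mice. I would not claim that it directly restrains collagen breakdown, or that the protection is independent of viral load.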